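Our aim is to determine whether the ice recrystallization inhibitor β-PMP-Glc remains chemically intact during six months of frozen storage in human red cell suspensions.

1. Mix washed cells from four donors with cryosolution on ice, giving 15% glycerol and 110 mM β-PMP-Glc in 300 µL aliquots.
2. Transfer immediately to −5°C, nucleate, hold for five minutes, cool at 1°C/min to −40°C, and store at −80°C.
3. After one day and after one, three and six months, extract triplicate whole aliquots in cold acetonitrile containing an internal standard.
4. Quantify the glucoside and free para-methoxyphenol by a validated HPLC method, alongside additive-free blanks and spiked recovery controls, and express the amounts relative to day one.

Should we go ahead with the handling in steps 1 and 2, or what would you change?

The outcome here is the amount of intact glucoside in a whole aliquot, so I am judging the handling by whether it could change that amount or misrepresent the storage conditions.

The immediate transfer to −5°C catches my eye first, because it leaves little time for glycerol or the inhibitor to enter the cells. In a study of cell recovery, I would worry about haemolysis. Here, though, cells and medium are extracted together, so the compound is counted wherever it sits and whether or not the membranes survive. A warm equilibration would add little to that measurement.

I next wonder whether damaged cells could release enzymes that cleave the glucoside. I expect little such activity in washed red cells, and the samples stay cold from mixing until acetonitrile denatures the proteins. Any loss during preparation would also precede the day one baseline, so it would not be mistaken for loss during storage, and hydrolysis would show up as free para-methoxyphenol.

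Nucleation at −5°C is close to the freezing point of this mixture, so little ice may form during the hold, and some aliquots might freeze further down the ramp. That could affect crystal size and cell survival. However, the composition of the unfrozen fraction is set mainly by temperature once ice is present, so slowly cooled aliquots should reach much the same chemical environment. Concentration of solutes and any pH shift in that fraction are part of the storage condition being tested.

Finally, 110 mM is high enough that some compound might crystallise as freezing concentrates it. That could mislead me if only the supernatant were sampled, but extracting the entire aliquot should recover it. The spiked controls and internal standard cover analytical losses, and measuring the breakdown product gives a more sensitive sign of slight hydrolysis than the parent peak alone.

I am fairly confident that none of these features would distort the comparison between day one and six months. I would go ahead with steps 1 and 2 as written.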